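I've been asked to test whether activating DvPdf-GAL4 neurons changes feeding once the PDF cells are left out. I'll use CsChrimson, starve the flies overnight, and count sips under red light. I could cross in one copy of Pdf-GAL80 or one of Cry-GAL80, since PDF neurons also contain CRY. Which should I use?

Either way, I'm letting a promoter stand in for a whole cell class. Transgenes can cover a class unevenly, and the missed cells keep working. In freshly injured mouse hearts, an αSMA reporter misses most cells containing the protein, probably through delay. If my repressor misses PDF cells, they'll still fire, and I'll credit their effect to other neurons.

Containing CRY turns out to be no guarantee. Against DvPdf-GAL4, one Cry-GAL80 copy spares the PDF-positive small ventrolateral neurons, removing only the fifth small ventrolateral neuron and the CRY-positive dorsolateral one. Pdf-GAL80 does block this driver in PDF cells, so I'll use that. I'll image the final genotype with a PDF co-stain beside siblings lacking GAL80, checking dorsal projections as well as cell bodies.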